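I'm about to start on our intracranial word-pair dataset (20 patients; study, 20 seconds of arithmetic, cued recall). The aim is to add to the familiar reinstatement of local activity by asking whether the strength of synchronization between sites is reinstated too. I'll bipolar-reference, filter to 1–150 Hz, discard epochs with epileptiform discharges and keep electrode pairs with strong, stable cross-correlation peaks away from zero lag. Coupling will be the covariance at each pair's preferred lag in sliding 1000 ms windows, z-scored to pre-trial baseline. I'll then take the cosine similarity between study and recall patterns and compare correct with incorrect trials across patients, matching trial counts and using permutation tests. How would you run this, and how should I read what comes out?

Reinstatement analysis grew up on local features, such as power or voxel activity, where a recurring amplitude pattern is the very thing being sought. Carrying it over to synchronization assumes that each feature measures coordination separately from amplitude. Yours doesn't, because covariance is the correlation multiplied by both signals' standard deviations.

That could account for the whole effect. If amplitude rises by 20% at two sites, their covariance rises by 44% with no change in correlation. You already expect local power patterns to recur during successful recall, and you have selected pairs with substantial standing correlations, so those patterns will pass straight into the coupling vector. Low frequencies will matter most because they dominate the variance. Baseline z-scoring only applies a fixed shift and scale, leaving task-related amplitude changes intact. Bipolar referencing and nonzero lags help with volume conduction, but they don't touch this, and permutation tests would simply confirm the inherited difference.

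I would keep your preprocessing, fix pairs and lags without reference to accuracy, and use Pearson correlation normalized within each window, Fisher-transformed before baseline scoring. Even correlation rises when a shared signal strengthens against background noise, so I would also regress each pair's coupling on band power at both sites and repeat the similarity analysis on the residuals. To see how much amplitude alone produces, run your original pipeline on each pair's fixed mean correlation multiplied by its two observed windowed standard deviations.

As written, the analysis will probably show greater similarity on correct trials, but it would do so even if synchronization never changed, so you couldn't read it as an addition to local reinstatement. You can make that claim if the advantage survives normalization and power adjustment, and call it item-specific if matched study and recall trials also beat mismatched correct ones. If it appears only in covariance, read it as local power reinstatement.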